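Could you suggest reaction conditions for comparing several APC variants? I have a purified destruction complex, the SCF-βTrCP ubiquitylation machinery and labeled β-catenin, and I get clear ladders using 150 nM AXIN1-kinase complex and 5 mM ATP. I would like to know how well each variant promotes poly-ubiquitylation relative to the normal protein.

Include roughly 5 µM CHIR-99021 throughout the comparison, even in the no-APC tube, and stop at 30 minutes. Left unrestrained, the AXIN1-bound kinases drive so much ubiquitylation that APC has little to add. At your ATP concentration, this dose only slows GSK3, and reactions lacking APC suffer most, stretching normal APC's advantage to about sixfold. The best dose is not firmly established, so check 0 to 20 µM with and without APC. Express each variant's gain in poly-ubiquitylated fraction over no APC as a proportion of the normal protein's gain.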